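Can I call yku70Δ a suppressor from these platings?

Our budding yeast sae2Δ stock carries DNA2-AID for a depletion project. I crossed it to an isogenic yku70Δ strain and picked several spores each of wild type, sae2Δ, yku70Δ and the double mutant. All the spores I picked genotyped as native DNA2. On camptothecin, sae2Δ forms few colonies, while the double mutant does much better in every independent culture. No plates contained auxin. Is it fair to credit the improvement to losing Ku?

Yes, you can read this as ordinary suppression.

The detail worth a second look is DNA2-AID in the parent. A degron can reduce the amount of its protein without auxin or TIR1, and a mutant may respond strongly to a shortage that wild-type cells tolerate. Dna2 acts in end resection, as Sae2 does, so if your plated strains carried that allele, you would need to measure Dna2 and repeat the comparison in untagged strains. However, every spore you scored inherited native DNA2. The tag is absent from the experiment, and those extra controls would have nothing to test.

Go ahead with the usual analysis. For each culture, divide the colony count on camptothecin by the count on drug-free plates, correcting for dilution. Subtract mean sae2Δ survival from mean double-mutant survival, and calculate a confidence interval using independent cultures as the replicates. Show the wild type and yku70Δ alongside them so that readers can judge how complete the rescue is. If the difference is clearly positive, report that deleting YKU70 suppresses the camptothecin sensitivity of sae2Δ.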